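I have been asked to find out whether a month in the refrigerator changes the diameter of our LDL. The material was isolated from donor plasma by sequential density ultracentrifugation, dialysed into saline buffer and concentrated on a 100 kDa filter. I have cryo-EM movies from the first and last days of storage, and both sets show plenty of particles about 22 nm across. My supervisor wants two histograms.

Before measuring, I should consider whether these images show the LDL fairly. The filter makes me pause, because whole plasma retained on that membrane keeps immunoglobulins, fibrinogen and some albumin even after washing. Those proteins overlap LDL in projection, leaving VLDL discernible but LDL only putative.

Our material went through density ultracentrifugation first, though. The lipoproteins floated away from the bulk soluble protein, and the filter merely concentrated purified LDL. Overlap scales as protein concentration × footprint × ice thickness, and here the first term is negligible. I can treat these particles as LDL and size them normally. I have no reason to add a 35 nm size exclusion column, which would deplete my sample.

I will align the movies, select thin vitreous ice and pick particles with identical settings for both days. I will check the picks against some images annotated by hand, then convert diameters to nanometres with the calibrated pixel size. Finally, I will plot the two histograms and judge any shift against the variation between replicate grids.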